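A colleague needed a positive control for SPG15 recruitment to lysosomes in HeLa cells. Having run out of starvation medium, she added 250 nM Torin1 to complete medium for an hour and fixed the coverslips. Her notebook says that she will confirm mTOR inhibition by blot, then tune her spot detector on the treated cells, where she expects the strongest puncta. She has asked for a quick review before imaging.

Lysosomal SPG15 can move in opposite directions under treatments that give the same blot. Starvation releases mTORC1 and recruits SPG15, whereas Torin1 holds mTORC1 on lysosomes and strips away even basal SPG15 puncta within an hour. Her intended positive control should therefore score below fed cells. Exclusion by trapped mTORC1 is a plausible but unproven explanation. She should repeat with starvation as the positive control, alongside vehicle and Torin1, and stain mTOR and LAMP1 to confirm where the kinase sits. She should then compare puncta per cell at one threshold, including zeros.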